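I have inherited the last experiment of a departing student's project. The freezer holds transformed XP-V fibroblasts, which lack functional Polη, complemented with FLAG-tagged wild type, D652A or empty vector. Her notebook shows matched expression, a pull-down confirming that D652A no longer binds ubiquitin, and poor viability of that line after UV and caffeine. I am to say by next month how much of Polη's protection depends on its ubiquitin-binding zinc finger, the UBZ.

Her controls tell me that the protein is present and cannot bind ubiquitin. They cannot tell me whether a damaged finger does more harm than an absent one. UBZ point mutants can be scarce on chromatin and rescue badly, while Polη with no UBZ gets there and rescues considerably. Her three lines could therefore give me an inflated answer.

My priority is to remove the function a second way. I will clone residues 1–511 and add a C-terminal nuclear localization signal, since the native one goes with the tail. The PCNA-binding box PIP2, near residue 707, goes too, so I need a full-length PIP2 mutant as the comparator. That should rescue about normally.

The PIP boxes back each other up and might conceal a UBZ contribution. I will change their conserved hydrophobic residues to alanine, making a full-length triple mutant and a truncation mutated in PIP1 and PIP3, near 443 and 483. If the short one rescues less, that supports a role for the finger.

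Every line then gets fractionated, with and without UV. I will extract with mild detergent, digest the pellet with micrococcal nuclease, and blot whole-cell, soluble, chromatin and insoluble samples. Counting foci would mislead me, because PIP2 mutants lack them yet reach chromatin and protect cells.

Using stable pools with comparable expression, I will find the dose leaving 37% survival and calculate rescue lost as (wild type − construct)/(wild type − vector). If D652A is depleted from chromatin and does worse than the truncation, I cannot blame that gap on ubiquitin binding, which both lack. I will report the truncation against the PIP2 mutant, probably a partial contribution. If both designs agree and load normally, her interpretation stands on firmer ground.

My write-up must say that the truncation also loses RAD18-binding, REV1-binding and regulatory sites, and that these are short assays of ectopic protein with caffeine. Why point mutants can fare worse remains unproven.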